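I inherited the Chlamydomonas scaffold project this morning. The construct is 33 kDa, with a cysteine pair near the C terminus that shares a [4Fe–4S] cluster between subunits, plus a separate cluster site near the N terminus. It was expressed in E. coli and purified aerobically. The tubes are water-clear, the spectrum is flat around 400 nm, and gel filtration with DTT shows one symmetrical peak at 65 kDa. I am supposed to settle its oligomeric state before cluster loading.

I am tempted to write "apo dimer," but the spectrum only tells me that cluster is missing. Zinc or another stray metal could be holding those four cysteines together, and DTT would not tell me. I would then report twice the real size and the wrong assembly order. The assignment stays blank for now.

Getting metal out matters most. I will leave protein overnight at room temperature in 100 mM dipicolinic acid with 25 mM MOPS, pH 7.0, rather than trust a short EDTA exposure. Tomorrow I will run treated and untreated samples at the same concentration on the same calibrated column, in degassed, reducing buffer. Movement toward 33 kDa would implicate a metal. That is only an inference, so I will save both samples for elemental analysis.

To locate the link, I need the C-terminal cysteines changed to alanine, with folding checked by circular dichroism. That mutant should be monomeric with or without chelator. A separate deletion of the N-terminal site will test whether the bridging site suffices.

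Then I will remove the chelator and reconstitute anaerobically overnight, using 5 mM DTT and up to a twelvefold excess of ferric chloride and sodium sulfide. After desalting, I will look for colored dimer from wild type and none from the alanine mutant. I should not worry if only about half converts.

I must assay iron and acid-labile sulfide straight away, since the bridge can decay within hours even in the glovebox. If only dimers carry cluster, clusters per dimer equal bulk iron per two subunits divided by 4f, where f is the dimeric fraction of protein. Subtracting N-terminal clusters estimates bridging occupancy.

If everything agrees, I will report a monomer that dimerizes on cluster binding in vitro. A dimer that outlasts both mutation and verified metal removal probably has a real interface.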